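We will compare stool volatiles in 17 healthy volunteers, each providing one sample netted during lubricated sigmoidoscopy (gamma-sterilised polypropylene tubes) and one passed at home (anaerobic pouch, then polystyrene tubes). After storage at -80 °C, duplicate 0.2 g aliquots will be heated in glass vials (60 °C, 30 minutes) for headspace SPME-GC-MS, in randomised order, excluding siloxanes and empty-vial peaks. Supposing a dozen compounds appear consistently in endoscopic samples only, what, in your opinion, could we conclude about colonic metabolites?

Following the stool from bowel to fibre, I see two exposures unique to the endoscopic samples. First they meet the lubricant, scope and net. Lubricants commonly contain glycols, preservatives and other additives, and even a milligram of gel in a 0.2 g aliquot could supply plenty for SPME to detect. Then they sit in gamma-sterilised polypropylene, where irradiation generates branched hydrocarbons, ketones and antioxidant fragments such as di-tert-butylbenzene. Stool can absorb these before freezing and release them at 60 °C.

Your exclusions would miss both sources, because an empty glass vial has touched neither gel nor tube, and these compounds are not siloxanes. Consistency across volunteers is just what shared equipment would produce.

The home samples could also lose real volatiles to the pouch, the plastic or continued bacterial metabolism. That could erase a few trace compounds, but would more often change abundances than remove a dozen consistently.

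I would therefore conclude only that the two collection procedures give different profiles, with lubricant and tube contamination the likeliest source of most of the twelve. You could not yet call them colonic metabolites. Run lubricant alone, a sham collection through the scope and net, and blanks stored in each tube type. Most usefully, split some home stool and put half through the endoscopic materials and storage. Compounds that appear in that half are procedural. Any that remain unexplained, once confirmed with authentic standards, become candidates, ideally retested using identical glass containers for both routes.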